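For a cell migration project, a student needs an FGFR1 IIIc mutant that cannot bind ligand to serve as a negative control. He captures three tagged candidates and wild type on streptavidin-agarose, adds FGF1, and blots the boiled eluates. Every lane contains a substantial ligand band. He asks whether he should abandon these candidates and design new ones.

**What might a hasty verdict get wrong?** It could reject a true nonbinder, since FGF1 can bind the resin itself strongly.

**What should he do instead?** He should use FGF2, although it is more basic. Receptor beads and equal empty beads each get 5 µg, followed by washes with buffer containing 0.3% Nonidet P-40 and then PBS.

**When can he choose?** Evidence for this procedure is limited, so empty beads must first retain far less ligand than wild type. He can then subtract that background and divide by captured receptor.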